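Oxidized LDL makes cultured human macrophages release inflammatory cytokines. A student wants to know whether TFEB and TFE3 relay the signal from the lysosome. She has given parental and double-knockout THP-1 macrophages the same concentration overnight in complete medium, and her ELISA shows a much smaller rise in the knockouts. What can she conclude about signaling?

A cytokine reading arises in two stages: cells acquire lipid, then react to it. In the simplest case, load L = u × dose and response R = s × L. At equal doses, therefore,

R(knockout)/R(parental) = [u(knockout)/u(parental)] × [s(knockout)/s(parental)].

Halving accumulation, u, looks exactly like halving sensitivity, s. Even fed TFEB/TFE3 knockout fibroblasts can accumulate less dextran and gain no detectable cholesterol from liposomes. Findings differ between laboratories, so she must check her macrophages.

To isolate s, she must equalize L:

1. Run a dose and time grid with labeled particles, including early times and higher knockout doses. Check viability and lysosomal arrival.
2. Wash, then calculate L as treated minus vehicle tracer content, each per milligram of protein.
3. Choose concentrations giving both lines the same L at several levels, keeping an equal-dose comparison.
4. Remeasure L alongside cytokine and fit R = genotype + L + genotype × L where loads overlap.

One shared curve points to delivery, while separate curves support a role after uptake. Without overlap, the signaling question stays unresolved.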